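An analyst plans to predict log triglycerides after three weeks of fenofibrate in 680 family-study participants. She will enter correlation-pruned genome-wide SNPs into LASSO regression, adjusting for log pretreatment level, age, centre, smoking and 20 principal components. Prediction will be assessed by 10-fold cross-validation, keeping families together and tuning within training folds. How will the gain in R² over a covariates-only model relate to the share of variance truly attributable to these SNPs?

The variance attributable to a set of SNPs describes what she could predict if their effects were known. Cross-validated gain describes what she can predict after estimating those effects, here from about 610 people per training fold. Keeping families together and tuning within folds makes that assessment honest, but does not bring the two quantities closer.

The main concern is whether LASSO can distinguish signal from noise at this size. Among roughly 100,000 pruned SNPs, the strongest chance associations will have z scores around 4.4, each appearing to explain about 3% of residual variance. A real variant explaining 0.5% has an expected z of only about 1.7. LASSO will therefore select mostly noise or shrink nearly everything to zero. As a rough polygenic benchmark, suppose the SNPs explain 30% of residual variance across 50,000 independent segments. The achievable share of that genetic variance is about 610 × 0.3 divided by 50,000, or under 0.4%, which is around 0.1% of residual variance.

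A few large effects could change this, since that is where LASSO works well. They would each need to explain several percent of the variation remaining after adjustment. That is unlikely here, because pretreatment triglycerides already absorb much of the stable genetic influence on lipid levels, leaving drug response, day-to-day fluctuation and measurement error.

She should expect a gain near zero, possibly slightly negative, and far below the true SNP-attributable share if that share is appreciable. The result would show that this model, trained on this sample, adds little prediction. It would not show that fenofibrate response lacks a genetic component. A relationship-matrix variance-component analysis addresses that question more directly, although it will be imprecise and sensitive to shared family environment. Useful prediction will probably require externally estimated weights or a much larger sample.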